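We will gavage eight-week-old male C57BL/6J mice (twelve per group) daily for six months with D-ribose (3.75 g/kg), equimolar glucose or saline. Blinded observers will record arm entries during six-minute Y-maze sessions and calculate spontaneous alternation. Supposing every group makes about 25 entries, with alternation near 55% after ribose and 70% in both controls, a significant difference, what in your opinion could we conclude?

The obvious reading is that six months of D-ribose impairs spatial working memory. Alternation of 70% is typical of healthy mice, whereas 55% is close to the 50% expected from choosing randomly between the two other arms. The equimolar glucose group argues against a general effect of sugar load, and the saline group accounts for repeated gavage.

What could undo this is a movement problem. Prolonged dosing might leave mice weak or poorly coordinated, and animals that barely explore give unreliable alternation scores. For that to explain the result, however, the ribose mice would have to be moving less or struggling to get between arms, and they make about 25 entries in six minutes, just as both control groups do. That provides roughly 23 overlapping triplets per mouse, enough for a usable score, with similar time between choices. Alternation also measures the order of choices as a proportion of opportunities, and it demands only ordinary walking. A subtle loss of strength or balance that leaves entries unchanged is unlikely to shift that order by 15 percentage points.

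The straightforward reading therefore holds. You could conclude that D-ribose at this dose and duration reduces spontaneous alternation in male C57BL/6J mice, consistent with impaired spatial working memory, and that the effect is neither reproduced by equimolar glucose nor explained by reduced locomotor activity.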